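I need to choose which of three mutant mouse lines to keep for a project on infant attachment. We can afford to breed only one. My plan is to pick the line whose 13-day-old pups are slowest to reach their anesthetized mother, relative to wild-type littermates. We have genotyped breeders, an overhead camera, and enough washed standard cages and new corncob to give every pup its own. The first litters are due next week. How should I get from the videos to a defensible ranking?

Your ranking depends on what a long latency means, so change the floor before filming. On entirely new bedding, most pups of this age may freeze even with their mother present, probably because the surroundings are unfamiliar. All three lines could then pile up at the cutoff, or you could select the most fearful line in the belief that it is the least attached.

1. Save enough soiled bedding from each litter's home cage for all its trials. Collect from the same location, at the same interval after cage change.
2. For each trial, blend 30 cc of it with 100 cc of clean corncob. Spread it evenly so that no patch competes with the mother.
3. Lay the mother in a fixed position, release one pup at the far end, and film for five minutes. Keep her and the waiting pups warm.
4. Discard the bedding, clean and dry the cage, and refill with that litter's blend. Never substitute plain corncob or another litter's supply.
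5. Pilot this with untreated wild-type pups from several litters, since the ratio has not been optimized and strains may differ. Most should reach the mother. If they freeze, revisit the bedding first. If they walk but arrive late, extend the trial, allowing for the longer separation. Then lock the settings for all lines.
6. Draw zones along the mother's belly and back. Record entry into either, latency, total time in both, and mean distance to the nearer one. Score immobility separately.
7. Test several pups per litter. Estimate each line's genotype effect with a time-to-event model that accounts for litter and treats nonarrivals as censored.

Rank those effects with their confidence intervals. A line whose mutants move freely yet approach less is a stronger attachment candidate than one whose mutants never leave the start.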